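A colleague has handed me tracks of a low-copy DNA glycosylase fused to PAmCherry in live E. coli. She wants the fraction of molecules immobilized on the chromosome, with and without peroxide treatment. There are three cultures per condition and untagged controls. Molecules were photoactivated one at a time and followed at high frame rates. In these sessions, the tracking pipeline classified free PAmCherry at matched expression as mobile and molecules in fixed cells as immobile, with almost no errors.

I should start by calculating each track's mobility with the existing pipeline, because the usual analysis is appropriate here. I would hesitate if binding were being inferred from faint persistent spots against an untagged baseline alone. Free fluorescent protein can pass that kind of test in many cells. Labs disagree on how much it does so, which makes it something to check on each setup. Here the free fluorophore was tracked in the same sessions and came out mobile, so that source of false binding is absent.

I will keep the validated localization and linking settings and use the same minimum track length for all samples. The untagged cells will show how many tracks come from autofluorescence or noise.

For every accepted track, I will calculate the mean squared displacement between consecutive frames. In two dimensions, the apparent diffusion coefficient is that value divided by four times the frame interval. Localization error gives even stationary molecules a small positive value, which the fixed-cell distribution already captures.

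Next I will apply the established mobility threshold and plot the distributions to see whether the glycosylase's mobile and immobile populations separate. If they overlap, I will fit a mixture and report its uncertainty. The immobile fraction for each culture is the number of immobile tracks divided by all accepted tracks, or the corresponding fitted weight.

I will then compare treated and untreated cultures, using cultures as replicates and giving the difference with a confidence interval. I will also see whether modest changes in threshold or minimum track length alter the answer, since fast molecules leave the focal plane more readily.

My colleague will get the distributions, the fractions and the treatment effect. I will interpret the immobile population in the normal way, as molecules bound over the duration of a track. Her question needs no additional strains or background correction.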